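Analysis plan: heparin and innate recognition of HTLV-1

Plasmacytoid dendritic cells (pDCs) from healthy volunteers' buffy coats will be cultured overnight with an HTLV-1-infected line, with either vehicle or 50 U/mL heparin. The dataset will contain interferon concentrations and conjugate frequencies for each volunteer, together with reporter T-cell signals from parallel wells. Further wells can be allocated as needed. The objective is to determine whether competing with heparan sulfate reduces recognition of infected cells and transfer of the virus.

Interferon arises when pDCs sense infected cells, whereas reporter signal arises from transmission, and the two can diverge. This heparin dose raises interferon and conjugates, by an unestablished mechanism, without detectably altering transmission.

We will therefore analyse each endpoint separately against vehicle, pairing pDC results by volunteer. Both assays will include the envelope's receptor-binding domain as a known inhibitor. TLR7 agonist wells, with and without heparin, will test for direct pDC effects. We will declare transmission blocked only if reporter signal decreases, and recognition blocked only if interferon decreases while agonist responses hold.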